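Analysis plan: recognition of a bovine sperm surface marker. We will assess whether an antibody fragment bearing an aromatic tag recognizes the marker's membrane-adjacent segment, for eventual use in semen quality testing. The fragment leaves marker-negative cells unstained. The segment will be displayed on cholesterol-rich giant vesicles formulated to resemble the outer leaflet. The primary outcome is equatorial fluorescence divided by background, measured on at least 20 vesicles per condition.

The natural first analysis would count any bright rim as recognition. However, aromatic tags can bind exposed cholesterol-rich lipid even when cells, probably protected by their glycocalyx, remain unstained.

We will therefore first titrate DSPE-PEG2000 (0–5 mol%) into peptide-free vesicles, adopting the smallest amount that lowers tagged fragment to the untagged baseline at working concentration. We anticipate about 3 mol%, although support for that figure is limited. Recognition will require signal on coated epitope vesicles, none on coated blank or alanine-mutant vesicles, and agreement with marker-positive and marker-negative cells.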